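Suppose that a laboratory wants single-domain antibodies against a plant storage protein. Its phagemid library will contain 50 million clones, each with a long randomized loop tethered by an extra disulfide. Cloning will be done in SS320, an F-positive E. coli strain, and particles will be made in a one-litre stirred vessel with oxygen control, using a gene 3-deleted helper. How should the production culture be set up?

Begin by asking where the product can go after release. If it carries genes and can enter the cells that make it, the clones in a vessel are no longer isolated from one another, and a few deleterious ones may impair many.

SS320 has the pili that filamentous particles use for entry, and some tethered loops may stress it. A low yield could easily be put down to aeration, prompting fruitless adjustments to the vessel. The evidence is narrow: superinfection can reduce one helical scaffold's library to titers several logs below its parent's, possibly by reinfection. Whether these antibodies behave likewise must be tested.

The laboratory should first superinfect three small cultures, containing the parent antibody, the library, and equal numbers of both. A productive library can simply be scaled up. If the library yields poorly and the mixture gives much less than half the parent's titer, library cells are inhibiting their neighbours.

Production then belongs in an F-negative host with the helper genome already resident, while F-positive cells handle cloning, recovery and titering. Purify the pool from helper-free SS320 and electroporate it into helper-carrying DH5alpha. For N equally abundant clones and T transformants, the retained fraction is 1 − exp(−T/N), so obtain 150 million transformants to keep about 95% before inoculating the vessel.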